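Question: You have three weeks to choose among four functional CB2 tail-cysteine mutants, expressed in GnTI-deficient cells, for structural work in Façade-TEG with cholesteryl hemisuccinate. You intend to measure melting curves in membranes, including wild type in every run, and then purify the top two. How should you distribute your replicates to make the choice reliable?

Model answer: Drift between runs is the usual concern, and the recurring wild-type control handles it. The weak point is that candidates are eliminated in a medium other than the one they must work in. If the medium affects each differently, replication only makes the wrong ranking more precise.

In membranes, CB2 without its palmitoylated cysteine resembles wild type and could take a top place, although it is unstable once purified, possibly through loss of a tail anchor. A neighbouring mutant can melt several degrees low and be cut, despite doing well in detergent.

Since the two rankings can run opposite ways, spend the replicates after purification. Prepare all four mutants and wild type in the final detergent with identical ligand and cholesteryl hemisuccinate, preferably in independent batches. Small preparations suffice, as each G protein activation reaction takes about 20 ng. Compare fractional activity over time, starting near 40–42 °C. Reserve some of each protein, unreduced and unalkylated, to map palmitate by tandem mass spectrometry, and choose a stable mutant that retains the site.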